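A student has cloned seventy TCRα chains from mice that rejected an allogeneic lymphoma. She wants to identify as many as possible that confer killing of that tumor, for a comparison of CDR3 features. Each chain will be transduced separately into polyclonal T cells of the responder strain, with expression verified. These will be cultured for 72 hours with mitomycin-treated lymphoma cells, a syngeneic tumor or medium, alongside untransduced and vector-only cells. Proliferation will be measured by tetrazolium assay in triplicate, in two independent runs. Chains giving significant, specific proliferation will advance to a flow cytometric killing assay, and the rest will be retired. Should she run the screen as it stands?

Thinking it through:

My first thought is that each introduced α chain must pair with endogenous β chains, so only a fraction of transduced cells may recognize the tumor. That weakens the signal, but it is also the property she is selecting for. The polyclonal cells will mount their own alloresponse, which the untransduced and vector-only cultures measure, and the syngeneic tumor covers nonspecific stimulation. Verified expression takes care of failed constructs.

That leaves the lymphoma cells, which are meant to be just a stimulus. Mitomycin stops them dividing, but arrested cells can stay metabolically active for days and go on reducing tetrazolium. Each well therefore reports T cells plus surviving tumor. With a chain that confers killing, the T cell contribution rises while the tumor contribution falls. A strong killer could read the same as the vector control, or lower, whereas a chain that drives proliferation with little killing would look excellent.

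Would her controls catch this? The syngeneic tumor should survive, so it cannot reveal the loss. Even subtracting lymphoma-only wells would fail, because that assumes equal tumor survival in every culture. Triplicates and a second run would simply reproduce the cancellation. Its size depends on the cell ratio and how long the treated lymphoma survives, so I can't say how many chains she would lose. But retirement is final, and selectively losing good killers would bias the CDR3 comparison itself.

I wouldn't run it as it stands, and I'm fairly confident the risk is substantial. She should take all seventy chains directly into the flow killing assay, counting surviving labeled targets against vector-only and syngeneic controls, and retire none on the tetrazolium result.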